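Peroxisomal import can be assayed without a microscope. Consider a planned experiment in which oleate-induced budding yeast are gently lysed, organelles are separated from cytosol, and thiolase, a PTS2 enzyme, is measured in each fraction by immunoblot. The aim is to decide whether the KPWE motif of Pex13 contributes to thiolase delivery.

Changing the readout does not remove the cell's surplus of carrier. By imaging, yeast lacking this motif import PTS2 cargo normally at native Pex7 levels, but poorly at one tenth, where wild type copes. A normal thiolase blot therefore cannot clear the motif. Repeat the separation with Pex7 lowered about tenfold by a tetracycline riboswitch in both strains, verifying matched depletion and including a PTS1 control. Also examine native-level membrane pellets for excess Pex7. If thiolase alone shifts to the cytosol, and only in the depleted mutant, conclude that the motif is necessary when Pex7 is scarce.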